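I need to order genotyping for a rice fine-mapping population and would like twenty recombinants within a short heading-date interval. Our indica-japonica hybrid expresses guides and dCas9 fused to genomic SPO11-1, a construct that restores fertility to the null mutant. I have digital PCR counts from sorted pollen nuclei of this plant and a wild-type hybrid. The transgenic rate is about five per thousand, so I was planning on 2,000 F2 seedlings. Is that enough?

It may be far too few, because your calculation treats every recombinant call as a crossover. This assay can produce roughly one to four false calls per thousand nuclei, which could account for most of your signal.

1. Mix pollen from the indica and japonica parents, and process it alongside fresh samples from both hybrids. The mixture contains no true recombinants, so its apparent rate is your background, B.
2. Calculate the test rate T and control rate C per genotyped nucleus. Report both T/C and (T − B)/(C − B), with uncertainty from all three counts.
3. Size the population from T − B. Each F2 represents two meioses, so an expected twenty recombinants requires 20/[2(T − B)] plants. If half your calls were false, you would need 4,000. Add a margin for sampling error, and collect more nuclei if T − B cannot be distinguished from zero.

Targeted stimulation has a slim and inconsistent record across labs. Check it in progeny heterozygous across the interval, including guide-free siblings carrying the fusion, before placing the full order.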